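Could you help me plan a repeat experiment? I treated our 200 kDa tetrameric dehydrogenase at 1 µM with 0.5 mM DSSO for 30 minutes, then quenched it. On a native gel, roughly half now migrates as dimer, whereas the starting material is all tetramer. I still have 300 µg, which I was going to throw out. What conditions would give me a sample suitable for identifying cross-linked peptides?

Your present conditions may be fine. After DSSO treatment, loosely joined dimers can separate in a native gel despite remaining paired in solution. How common this is remains unknown, so test your sample.

Use a size-exclusion column that resolves dimer, tetramer and octamer. Run the starting material and then the treated protein, both in physiological buffer at similar concentrations. If they elute alike, digest the treated peak regardless of the gel. Otherwise, recover the cleanly resolved tetramer fractions. Repeat the reaction only if that leaves too little to analyze.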